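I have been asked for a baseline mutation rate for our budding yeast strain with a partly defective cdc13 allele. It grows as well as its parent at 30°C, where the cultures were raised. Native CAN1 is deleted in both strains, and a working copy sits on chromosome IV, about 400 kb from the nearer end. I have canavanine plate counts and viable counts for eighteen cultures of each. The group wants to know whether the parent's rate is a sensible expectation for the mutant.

The usual approach is to expect the parental rate in a healthy strain, and its flaw is that growth only describes the typical cell. With weak telomere capping, a minority can carry long stretches of hypermutable single-stranded DNA. These can run past 70 kb and roughly quadruple mutation at 50 kb, although the effect fades by about 90 kb.

So where is my reporter? It is 400 kb in, more than four times that reach. The boundary may shift between alleles and arms, but this is a wide margin. I have no reason to expect resection from the telomere to affect this gene, and no need to build strains with reporters at other positions.

I will use the parental rate as my expectation and analyse the counts as usual. For each culture, I will divide resistant cells by total viable cells, N, to get the frequency f, then solve μ = f/ln(Nμ) by iteration. I will report each strain's median rate with its 95% confidence interval.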